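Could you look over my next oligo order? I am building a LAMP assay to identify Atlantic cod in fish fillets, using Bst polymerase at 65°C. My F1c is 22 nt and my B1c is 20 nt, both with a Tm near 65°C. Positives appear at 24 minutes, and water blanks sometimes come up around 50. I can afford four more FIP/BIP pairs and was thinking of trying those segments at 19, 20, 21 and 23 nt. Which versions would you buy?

I would buy much shorter ones. Your four choices cluster around the conventional design, while faster or cleaner assays often turn up with stems of 12-17 nt. F1c and B1c pair within their own strand, so the usual two-strand Tm probably understates how well they hold at 65°C.

1. Keep your F2, B2, F3, B3 and loop primers exactly as they are.

2. Take bases off the 5′ ends of F1c and B1c in the same pair. Shortening just one may leave more background, though the evidence on that is slight.

3. Work out the nearest-neighbor Tm of each stem without the rest of the primer. Stay with one calculator, since they disagree by several degrees, and allow extra length where the sequence is AT-rich.

4. Aim your four pairs at roughly 17 nt and 57°C, 15-16 nt and 52°C, 14 nt and 47°C, and 12 nt and 40°C. Do buy the last, because sometimes only a stem that weak quiets the blanks. Stop there, as stems near 10 nt tend to cost speed.

5. Check each full FIP and BIP carefully for self-dimers and cross-dimers. They are your longest and most concentrated oligos.

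6. Run every pair for 90 minutes with replicate cod positives and water blanks. Neighboring lengths can behave quite differently, so skip none. Include your old pair if wells are free.

7. Rank pairs by their worst blank. Minimal signal is best, followed by weak endpoint signal, a rise after 45 minutes and a rise before 45 minutes. Take the quickest pair in the cleanest group, even if a dirtier pair beats it. If all are dirty, pick another site.

8. Verify your choice with about 20 negatives and cod DNA diluted in extract from other fish.

Treat these lengths as starting points from a narrow evidence base. Your mix may shift the optimum, and only the dilution series will tell you whether sensitivity has changed.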